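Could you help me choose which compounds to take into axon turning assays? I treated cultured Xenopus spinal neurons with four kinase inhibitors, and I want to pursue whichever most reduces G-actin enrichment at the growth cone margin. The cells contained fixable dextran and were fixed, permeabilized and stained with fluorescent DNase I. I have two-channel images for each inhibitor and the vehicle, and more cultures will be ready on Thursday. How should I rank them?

The usual ranking uses E, the peripheral DNase I/dextran ratio divided by the central one, but that counts probe on mitochondria and filament pointed ends as monomer. An inhibitor that merely crowds mitochondria into the center could win.

On Thursday, split every treatment, including vehicle, into sister groups of about a dozen cones. Fix one as before. Extract the other alive for 3–5 minutes in 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, with osmolarity matched to your cells. Wash once and fix. Stain both with 5 µg/mL DNase I, image identically and subtract background.

For each region and treatment, calculate f as mean extracted DNase I intensity over mean fixed-first intensity. Leave dextran out, since extraction removes it. Then rank by both E and E × (1 − peripheral f)/(1 − central f). That adjustment has not been validated, so favor compounds that lead both rankings across repeated cultures.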